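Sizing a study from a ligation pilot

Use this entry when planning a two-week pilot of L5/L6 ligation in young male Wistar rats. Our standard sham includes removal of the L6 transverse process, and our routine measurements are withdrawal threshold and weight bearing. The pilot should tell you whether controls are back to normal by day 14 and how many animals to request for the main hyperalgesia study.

1. Include age-matched naive rats. Some shams are hyperalgesic on the operated side at two weeks without detectable changes in either routine measurement. This varies between labs, so check ours.
2. Grade responses to above-threshold filaments at baseline and day 14, because threshold misses response intensity. Score coded videos with backs hidden to limit bias.
3. Compare signed changes between shams and naive rats, since zeroing decreases distorts the means and variances used for sizing.
4. Budget for both control groups unless ligated rats score high and the sham-minus-naive confidence interval lies entirely below a margin chosen from naive retest variability.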